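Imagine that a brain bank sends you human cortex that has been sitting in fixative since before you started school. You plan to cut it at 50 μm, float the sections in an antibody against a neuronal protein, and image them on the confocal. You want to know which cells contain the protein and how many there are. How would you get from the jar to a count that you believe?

In human brain fixed for years, the first stain does not always show you what the tissue can give. Some antibodies produce a faint signal after 72 hours, or label just the outer part of the section, and further rounds of primary improve that labeling. You will be tempted to declare the epitope destroyed. If you do, you may throw out a perfectly usable brain or antibody.

So here is what you do. Put your sections in PBS under a 30-watt ultraviolet lamp for 18 to 24 hours, which brings down the autofluorescence. Make up the primary at its everyday dilution in PBS with 0.3 percent Triton X-100 and 2 percent horse serum. Leave it on for 72 hours at four degrees, wash, and add your secondary. Many antibodies need nothing more.

If yours looks poor, take three adjacent sections. Treat one as before, and leave the primary out of another. For the third, and this is the step to remember, replace the primary with a fresh batch after 72 hours, and do so again 72 hours later. Keep the dilution the same. When the third round ends, wash and add the secondary. You have used neither antigen retrieval nor clearing.

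Is it the new antibody that helps, or simply the longer wait? That remains an open question. But with rounds added as needed, the procedure works in cortex and hippocampus, from control and Alzheimer's donors, after four to twenty-five years in fixative. Don't count on it to rescue a mouse-validated antibody that fails outright here.

Now look at the surface and the middle of each section, and leave the confocal settings alone. Ask whether the neurons are easier to tell from what surrounds them. If they aren't, move on to retrieval or a different antibody. If they are, spend the six extra days and stain your series that way.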